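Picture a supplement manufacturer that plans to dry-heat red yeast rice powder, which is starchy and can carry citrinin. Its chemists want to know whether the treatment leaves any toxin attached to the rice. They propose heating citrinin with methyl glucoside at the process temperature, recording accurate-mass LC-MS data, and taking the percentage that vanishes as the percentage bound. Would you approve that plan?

Notice that there is no starch in their vial. Methyl glucoside will make more citrinin vanish, but you should expect little or no identifiable conjugate. Their percentage won't measure binding. Citrinin can form conjugates with real starch, so that is what we test.

Dry 200 micrograms of citrinin onto 100 milligrams of soluble starch, and set up rice starch the same way. Give them an hour, uncapped, at 140 °C. Then add two milliliters of water and 100 microliters of heat-stable α-amylase, and digest for thirty minutes at 95 °C.

What do you search for? Add citrinin to the sugar, take away water, and take away carbon dioxide too. Your protonated ions are 369.154 for glucose and 531.207 for the disaccharide.

Could that hot digestion have made them? It might, so also digest heated starch that gets the same dose only as digestion begins. You want the peaks mainly where toxin and starch were heated together.

The method isn't established for naturally contaminated products like this powder. Have them start with the starches, then target 369 in digests of spiked, heated powder, with the same control.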